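In American pika surveys that record several kinds of sign, estimated occupancy depends on whether the model allows false detections. Giving each sign its own true and false detection probabilities lowers estimated initial occupancy by about a quarter relative to the standard occupancy model, which pools signs and allows for missed detections but not false ones. Reporting only the standard model hides that dependence.

Possible sources of false detections are calls from outside a small plot being placed inside and old sign being judged fresh. However, lightly used plots could yield occasional real sign that the model mistakes for error, so which estimate is more accurate is not established.

Ignoring false positives is right when every detection is independently confirmed as the right species, current, and inside the plot. Correctly identified calls from just outside also count when your question concerns the wider patch.

Keep a binary record for each sign, plot, and survey, leaving out old sign. In pikas, binary records remove the poor fit that scat and haypile counts produce. Expect detection at occupied plots to differ greatly among signs and parks, with fresh scat found on average more than twice as often as calls or fresh haypiles.

Grade individual observations as ambiguous or unambiguous, since one sign type can supply both. This is cheap, so do it for other species too. One scheme for pikas assumes that sightings, fresh mucus-bound scat, and fresh scat accompanied by a fresh haypile are unambiguous, leaving calls, fresh haypiles, and other fresh scat ambiguous.

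One way to model these records is y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z is the plot's occupancy that season, and p_s and f_s are the true and false detection probabilities for sign s. Fix false detection at zero for unambiguous observations to make the remaining rates estimable. Refit with stricter grading and different priors to see how much those choices matter.

For other species, first count the plot-seasons with only ambiguous evidence and refit the standard model with those records set to zero. Keep that model if your conclusions hold. If they change, verify a sample of those plots within the same season, using cameras or clearing sign and revisiting. Include confirmed plots to show that this check finds residents. Try modeling false positives if many ambiguous plots prove empty, or uneven detection if most are in use.

For pikas, plan on both models from the start. Grade every observation, fit sign-specific detection with and without false positives, and report both estimates.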